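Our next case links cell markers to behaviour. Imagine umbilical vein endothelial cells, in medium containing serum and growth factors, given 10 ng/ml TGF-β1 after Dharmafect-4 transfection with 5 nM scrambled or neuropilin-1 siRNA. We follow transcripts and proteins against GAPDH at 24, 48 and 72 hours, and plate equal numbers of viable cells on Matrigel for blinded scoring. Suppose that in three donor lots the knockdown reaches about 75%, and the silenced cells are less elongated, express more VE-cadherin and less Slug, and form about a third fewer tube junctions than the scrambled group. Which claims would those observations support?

I'll start with the markers. TGF-β1 can push endothelial cells towards an elongated, mesenchymal state, with more Slug and less VE-cadherin. The silenced cells differ in the opposite direction on all three counts, which fits neuropilin-1 supporting that programme.

Could normalisation or transfection stress produce this? A shift in GAPDH would move both markers the same way, so it cannot explain their opposite changes. Both groups receive the lipid, the siRNA dose is low, and equal viable numbers go onto Matrigel, making gross toxicity unlikely. A second siRNA or rescue would secure the attribution to neuropilin-1.

I do notice that both groups receive TGF-β1. Without untreated counterparts, I cannot separate a weaker response to the cytokine from a shift in the cells' baseline state. That limits the wording, although the comparison itself holds.

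The junction count needs the most care. I might be tempted to treat it as a score of endothelial identity, in which case fewer junctions would contradict the markers. But Matrigel networks depend on migration, traction and adhesion, and some non-endothelial cells form them too. Less Slug and firmer contacts could reduce branching. Neuropilin-1 is also a VEGF co-receptor and supports matrix adhesion, so a 75% knockdown could plausibly cost a third of the junctions independently of any transition.

I would therefore support two claims. In TGF-β1-treated cells, neuropilin-1 knockdown leaves a more endothelial shape and marker profile, consistent with attenuated endothelial-to-mesenchymal transition. It also reduces network formation on Matrigel by about a third, measured as junctions. The observations do not establish that the marker changes cause the network change, that endothelial function improves, that an established transition is reversed, or that angiogenesis would fall in vivo.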